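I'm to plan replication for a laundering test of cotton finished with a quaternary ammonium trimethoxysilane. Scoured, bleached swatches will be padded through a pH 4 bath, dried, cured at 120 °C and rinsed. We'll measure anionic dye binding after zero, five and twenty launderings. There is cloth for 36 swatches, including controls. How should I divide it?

Wax or size blocking the fibres would be most people's first thought, but this cloth is already scoured and bleached.

The process does combine a heat-fixed reagent with a rinse, which can remove anything not yet set. Cellulose nanofibrils treated at pH 4 can lose practically all such silane that way, probably because it hasn't condensed. That loss requires the rinse to come first, though. My swatches carry their silane straight through drying and curing, and meet rinse water only afterwards. This is ordinary pad-dry-cure finishing, for which an acidic bath is well established.

I'll keep the recipe and make three independent baths, each treating nine swatches, three per laundering level. The other nine will be untreated controls, also three per level, and I'll treat the bath as the unit of replication.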